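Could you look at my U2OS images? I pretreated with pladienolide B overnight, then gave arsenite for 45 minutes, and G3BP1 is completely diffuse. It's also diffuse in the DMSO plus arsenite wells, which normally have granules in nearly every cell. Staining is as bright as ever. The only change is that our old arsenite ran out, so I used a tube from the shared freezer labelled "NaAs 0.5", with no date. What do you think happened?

I can't see images here, but the failed DMSO control points to the new tube, so this run says nothing about pladienolide B. In order of likelihood:

1. It is sodium arsenate, which induces granules poorly at arsenite doses.
2. It is old arsenite that has oxidised to arsenate.
3. The "0.5" means 0.5 mM or 0.5%, and you diluted it as 0.5 M.

Buy or borrow verified sodium arsenite (NaAsO2) and compare it with the tube at 0.5 mM for 45 minutes. Include a well heated to 44°C for 45 minutes. If only the old tube fails, send it to arsenic waste and repeat your experiment with dated aliquots. If everything fails, thaw fresh cells. Thapsigargin at 1 µM for an hour can check the assay while you wait.

Judge the fix by the DMSO plus arsenite wells. Overnight pladienolide B can itself suppress granules, probably by depleting cytoplasmic mRNA, so those cells may stay diffuse even with good arsenite.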